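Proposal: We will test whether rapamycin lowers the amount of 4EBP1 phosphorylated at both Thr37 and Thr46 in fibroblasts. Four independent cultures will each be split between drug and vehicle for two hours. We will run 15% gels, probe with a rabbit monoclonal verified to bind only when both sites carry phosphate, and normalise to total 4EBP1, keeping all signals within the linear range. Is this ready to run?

Review: One band is reporting on two sites, so I asked whether it adds together different forms of the protein. A sum can hold steady while one of its terms falls and another rises. With an antibody that accepts either phosphate, 4EBP1 that loses just one goes on contributing, and responsive cells can look resistant.

That requires the singly phosphorylated form to bind, and yours has been shown not to. A molecule that loses either phosphate drops out of your signal, so the band follows exactly the form you are asking about. Run the Westerns as written, divide each phosphorylation signal by total 4EBP1, and compare drug with vehicle within each of the four cultures.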